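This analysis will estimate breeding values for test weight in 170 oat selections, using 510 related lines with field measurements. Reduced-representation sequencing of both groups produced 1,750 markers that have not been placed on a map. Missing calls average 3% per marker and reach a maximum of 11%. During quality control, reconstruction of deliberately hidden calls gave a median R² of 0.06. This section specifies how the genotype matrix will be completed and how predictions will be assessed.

Gaps arise in sequencing data when a site receives too few reads in a sample to support a call. At very low depth they can occupy most of the matrix, and replacing them with means weakens the estimated relationships. Random forest imputation then tends to offer its largest advantage, even with recovery R² near zero, and should be judged by cross-validated trait prediction.

Here no marker exceeds 11% missing, and means are generally adequate up to about 20%. Nearly all the relationship information is already observed. We will therefore use ordinary mean filling, a decision that rests on completeness and does not depend on the recovery score.

Each gap will receive its marker's unrounded mean dosage, calculated across all 680 lines without reference to phenotypes. We will construct the genomic relationship matrix and fit GBLUP for test weight. Repeated fivefold cross-validation will provide correlations between predicted and observed values, reported overall and within subpopulations. The final model will use all 510 measured lines to predict the 170 selections.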